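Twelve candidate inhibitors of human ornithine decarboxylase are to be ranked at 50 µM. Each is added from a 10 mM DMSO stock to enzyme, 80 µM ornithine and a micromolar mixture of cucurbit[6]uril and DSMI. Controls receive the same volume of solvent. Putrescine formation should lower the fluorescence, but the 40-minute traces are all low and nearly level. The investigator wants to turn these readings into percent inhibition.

The signal reports how much DSMI sits inside cucurbit[6]uril, so anything occupying that host lowers it. The procedure follows from this.

First, count the competitor. Diluting 10 mM to 50 µM gives 0.5% DMSO, or 70 mM. DMSO binds weakly, with an association constant near 1,200 M⁻¹, but it outnumbers the dye many thousands of times.

Second, estimate the loss. Simple competition gives a remaining signal fraction of f = 1/(1 + D/H), where D is the DMSO percentage and H is the percentage that halves the signal. With H near 0.056, f is about 0.1.

Third, consider the controls. Putrescine can only displace dye that is still bound, so about nine tenths of the window is gone before the reaction starts. Normalising to vehicle enlarges the noise along with the signal. These traces cannot support a ranking.

Fourth, solve for a usable level. Rearranging gives D = H(1/f − 1), so keeping 92% of the signal requires about 0.005% DMSO. The value of H rests on little evidence and depends on buffer and reporter concentrations. Set your own limit by titrating DMSO against dye alone and against the complex, with and without saturating putrescine.

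Fifth, reach that level. A 10 mM stock delivers only 0.5 µM at 0.005%, so testing 50 µM continuously calls for aqueous stocks. Otherwise, run the reactions without reporter, dilute timed aliquots into it by at least 0.5/0.005 = 100-fold, and read promptly.

Sixth, account for the diluted product, now at most 0.8 µM. Choose enzyme amount and incubation time using putrescine standards with matched ornithine and solvent. Adding substrate makes competitive inhibitors look weaker.

Finally, confirm that enzyme-free vehicle wells resemble solvent-free wells in brightness and response to putrescine, and that no compound dims the reporter itself. Convert readings to product formation rates and calculate percent inhibition as 100 × (1 − treated rate/vehicle rate).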